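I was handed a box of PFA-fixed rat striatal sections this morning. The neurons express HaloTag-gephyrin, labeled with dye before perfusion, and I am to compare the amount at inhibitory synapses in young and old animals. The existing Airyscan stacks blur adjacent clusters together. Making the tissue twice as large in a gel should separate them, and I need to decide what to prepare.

My result is a brightness, so what keeps the dye in the gel? Only its protein does. If I digest or denature that protein as usual, some dye could wash away, covalent tag or not. I don't know how much, but I needn't take the risk for twofold expansion.

I'll anchor lightly, with 0.033 mg/ml acryloyl-X in PBS for an hour. Next comes half an hour shaking on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. After an hour in a chamber at 37°C, I'll trim the gels and put them straight through three 1-hour washes in pure water.

Should I rein in the swelling with PBS? No, intact tissue in this gel should stop near twofold anyway, and salt would cost me resolution.

The recipe comes from mouse work, and labs using other gels see cracking in water. One rat section therefore goes first. I'll inspect it for damage and compare landmark spacing and background-subtracted total fluorescence before and after, expecting individual voxels to dim through dilution.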